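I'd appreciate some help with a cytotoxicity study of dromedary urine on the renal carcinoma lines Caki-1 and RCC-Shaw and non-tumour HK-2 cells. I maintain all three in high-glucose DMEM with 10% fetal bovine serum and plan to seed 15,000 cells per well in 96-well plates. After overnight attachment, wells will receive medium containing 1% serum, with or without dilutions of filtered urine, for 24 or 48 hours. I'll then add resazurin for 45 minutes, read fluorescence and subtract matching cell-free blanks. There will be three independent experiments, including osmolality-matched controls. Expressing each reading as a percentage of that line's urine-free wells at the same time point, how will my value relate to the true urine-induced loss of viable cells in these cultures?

The drop from 10% to 1% serum stands out, because it can slow proliferation and lower resazurin reduction on its own, perhaps by different amounts in the three lines. To distort your percentages, though, it would have to differ between treated and control wells, or leave the controls too depleted to measure. Your urine-free wells get the same 1% serum for the same time, and each line is normalised to itself, so that baseline change divides out. Established renal lines generally tolerate 24 to 48 hours in 1% serum, and 15,000 cells per well should give a usable signal. Low serum also limits overgrowth and the binding of urine components to serum proteins, so I would keep it.

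Your value should therefore track the true fraction of viable cells remaining reasonably closely, and 100 minus that value estimates the urine-induced loss. A reading of 40% means roughly 60% less viable-cell signal than in that line's untreated cultures at that time. As with any resazurin assay, this is a metabolic estimate that includes both cell death and reduced growth.

The short incubation helps keep the response proportional to cell number, the matching blanks remove background fluorescence and direct dye reduction by urine, and the osmolality controls show how much of the effect is osmotic. Plot a dose-response curve for each line and time point, using the three independent experiments as your replicates.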